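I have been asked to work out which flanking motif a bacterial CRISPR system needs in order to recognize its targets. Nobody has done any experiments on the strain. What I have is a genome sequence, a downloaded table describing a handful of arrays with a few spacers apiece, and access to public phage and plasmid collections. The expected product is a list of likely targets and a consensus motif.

A flank is defined by where the spacer stops, so everything rests on coordinates that a program estimated from very few repeats. If it left some repeat on each spacer, about three quarters of those extra bases will mismatch a true target, and a strict filter may reject it. The flank on that side will also begin too far out, so it can miss the motif however much I widen it.

My first job is thus to compare spacer with spacer. I will sort them by repeat family, orient them using a characterized repeat, remove duplicates, and align them at each end in turn. Several adjacent end columns dominated by one base each point to repeat sequence. I will transfer them to the repeat up to the point where agreement disappears, then check that the interior repeats are consistent. A lone conserved position stays put.

After that I can search outside arrays, filter full-length matches, and plot nonredundant ten-base flanks. I want support from several different spacers, and confirmation will still take an interference experiment.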